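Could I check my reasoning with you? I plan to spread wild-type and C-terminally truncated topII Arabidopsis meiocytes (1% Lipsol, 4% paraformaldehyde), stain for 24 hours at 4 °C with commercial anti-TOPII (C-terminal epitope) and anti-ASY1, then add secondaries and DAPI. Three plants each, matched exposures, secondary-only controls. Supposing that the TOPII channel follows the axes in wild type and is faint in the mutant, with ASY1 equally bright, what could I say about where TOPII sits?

Let's follow TOPII from the nucleus to the image. Lipsol opens the cells, so soluble and loosely bound protein can wash away before paraformaldehyde fixes the rest. We therefore see the retained, chromosome-associated pool. That limits claims about all the cell's TOPII, but extraction is unlikely to build an orderly axial pattern from nothing.

Next, the antibody could bind some other nuclear protein, which secondary-only slides wouldn't reveal. Here the mutant does the work. Its TOPII lacks the C-terminal epitope, while unrelated targets should still be there, so cross-reactive staining should persist. For another protein to explain our pattern, it would have to vanish from the axes in this particular mutant while ASY1 remains normal, which is unlikely. The faint remainder gives us a rough measure of background.

Finally, could ASY1 fluorescence leak into the TOPII channel, or the secondary recognise the wrong primary? Either would draw axes, but would draw them equally in the mutant, where ASY1 is just as bright and exposures match. That equal brightness also argues against poor spreading or antibody access in the mutant.

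So we can say that the staining is TOPII-specific and that chromosome-bound TOPII lies along the meiotic axes in wild type, at the stages examined and at light-microscope resolution. That doesn't show direct binding to ASY1. Nor does it tell us where the truncated protein sits, since this antibody cannot see it.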